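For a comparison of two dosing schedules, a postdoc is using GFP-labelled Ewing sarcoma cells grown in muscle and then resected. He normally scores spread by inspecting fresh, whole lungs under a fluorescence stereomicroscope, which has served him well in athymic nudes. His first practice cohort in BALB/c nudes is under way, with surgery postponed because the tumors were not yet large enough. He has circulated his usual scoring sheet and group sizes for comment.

The postponed surgery suggests that this host may also yield smaller lung deposits. A stereomicroscope, like a luminescence camera, misses lesions that are too small or too deep. The new strain could therefore have metastases as often as the old one while both dosing arms score zero, however large they are.

He should make histology the primary endpoint and use about ten untreated practice mice as a pilot, resecting at his usual volume. After photographing the lungs, he should fix them all and read evenly spaced H&E levels for incidence, focus count and diameter. Questionable clusters need a human tumor marker. Negative lungs need extra levels, with denser sampling if these reveal tumor.

Group sizes should follow from the histological rate. Distinguishing 60% from 30% takes about 42 evaluable mice per arm, and two similar schedules would need more.

Support for this strain effect is slim and inconsistent across laboratories. He can check it by calculating what proportion of histology-positive lungs showed fluorescence, ideally in both strains.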